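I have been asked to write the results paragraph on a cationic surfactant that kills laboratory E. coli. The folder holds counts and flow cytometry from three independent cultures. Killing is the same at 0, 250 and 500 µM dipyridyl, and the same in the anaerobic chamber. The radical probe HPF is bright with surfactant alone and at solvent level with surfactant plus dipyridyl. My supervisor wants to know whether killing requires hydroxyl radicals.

Can I trust the lack of rescue? With some membrane-active compounds, dipyridyl increases the radical signal and killing despite being harmless alone. Reports are mixed, so the thing to check is whether the signal fell in cells given both agents.

Here it fell to solvent level. The chelator did its job, the cells still died, and the anaerobic counts agree. The ordinary reading stands, and I will write: "Dipyridyl returned HPF fluorescence to baseline without reducing killing, which also persisted anaerobically. Hydroxyl radicals are probably not required."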